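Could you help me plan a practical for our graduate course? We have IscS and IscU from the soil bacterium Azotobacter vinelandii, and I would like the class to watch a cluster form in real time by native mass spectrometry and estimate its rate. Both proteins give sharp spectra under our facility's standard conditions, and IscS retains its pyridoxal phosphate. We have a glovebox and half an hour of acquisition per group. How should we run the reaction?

Most facilities would spray this from ammonium acetate, but that buffer inhibits the assembly your class wants to watch. Sharp peaks and a bound cofactor cannot tell you whether IscS is turning over.

Prepare both proteins in oxygen-free 200 mM ammonium formate at pH 8.0 instead, with the glovebox below 2 ppm oxygen. Give each group 10 µM zinc-depleted IscU containing 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. They should add IscS to 0.2 µM and no higher, since sulfur adducts would crowd the spectrum.

Rehearse in sealed cuvettes first, because even formate slows assembly, and you should not assume the size of that effect for your proteins. Record absorbance at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, at matched concentrations. Hand the class the ratio of initial slopes.

On the day, have students infuse immediately, log the delay and follow the fraction of IscU carrying a cluster. They should compare their curves with your optical one and label their rates as specific to formate.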